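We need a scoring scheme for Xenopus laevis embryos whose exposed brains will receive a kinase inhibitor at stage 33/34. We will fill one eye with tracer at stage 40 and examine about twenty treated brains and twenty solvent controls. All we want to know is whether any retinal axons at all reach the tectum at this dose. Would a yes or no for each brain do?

A bulk-filled optic tract contains many axons, and some can reach the tectum while many others stop at the mid-diencephalic turn. That matters when arrival is taken to mean that the projection is normal, and in that case you would also compare the tract's width beyond the turn with its width at the turn. Your question is only whether any axons arrive, so a yes remains correct however many stop along the way.

Go ahead with your score. Fix the tectal boundary from anatomical landmarks in controls, and decide beforehand what counts as an adequate fill, so that failed labeling is not read as failed arrival. Code the brains, then mark each one positive if at least one labeled axon can be followed across that boundary. Focus through the whole depth of the tectum before recording a negative.

Report the fraction of positive brains in each group with a confidence interval. For every positive treated brain, conclude that at least some axons reached the tectum at this dose.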